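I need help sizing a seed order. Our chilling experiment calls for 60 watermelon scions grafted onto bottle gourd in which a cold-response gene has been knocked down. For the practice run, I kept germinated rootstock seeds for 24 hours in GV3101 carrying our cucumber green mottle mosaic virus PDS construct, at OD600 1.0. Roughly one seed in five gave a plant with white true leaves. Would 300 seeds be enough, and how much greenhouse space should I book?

Repeat the practice run at OD600 0.4 before you order anything. A density of 1.0 suits leaf infiltration, but it can be far too high for a day-long seed treatment. In bottle gourd, diluting can raise the silenced share from a minority to a large majority, so your present rate may inflate the order severalfold.

Make each 200 mL bath with a stock volume of 200 × 0.4 / stock OD600, topped up with 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. One day of plain soaking can suffice, so add no vacuum, surfactant or cysteine.

The best density is not well established across cultivars. Run replicate batches at 0.2, 0.6, 0.8 and 1.0 alongside, with matching empty-vector controls to reveal pallor caused by inoculation. Record survival and bleaching at about three weeks, and keep whichever density yields the most usable silenced plants per treated seed.

Then order 60 / (yield × graft success). If those fractions were 0.75 and 0.8, you would need seeds and space for 100 plants, plus controls and a margin. Verify the cold-response gene's knockdown by RT-qPCR at grafting age, since PDS bleaching cannot establish it.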